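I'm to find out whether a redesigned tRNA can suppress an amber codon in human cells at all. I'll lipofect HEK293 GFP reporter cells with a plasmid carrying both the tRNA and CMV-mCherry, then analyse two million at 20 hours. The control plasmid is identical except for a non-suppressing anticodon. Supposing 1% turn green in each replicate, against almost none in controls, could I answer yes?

My test gene has a strongly expressed companion on its plasmid, and linked transcription units can disturb each other whichever polymerases they use. A Pol II marker can leave severalfold fewer cells showing Pol III tRNA activity without looking abnormal itself. That may well happen here, so 1% could understate what this tRNA can do.

To mislead me, though, the loss would have to erase the signal or enter into an estimate of efficiency. I'm supposing a clear signal, and I've only been asked whether activity exists. Reduced tRNA output can't manufacture readthrough, and the control carries the same marker, so the difference belongs to the anticodon.

I could answer yes. I'll run the experiment as designed and, given that result, report that the tRNA suppresses this amber codon.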